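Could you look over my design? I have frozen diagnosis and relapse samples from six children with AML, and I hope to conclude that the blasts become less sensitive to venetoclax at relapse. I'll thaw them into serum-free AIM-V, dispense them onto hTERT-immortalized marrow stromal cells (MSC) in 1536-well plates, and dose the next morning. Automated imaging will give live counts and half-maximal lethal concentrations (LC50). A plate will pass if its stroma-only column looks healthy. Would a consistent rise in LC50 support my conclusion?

Each LC50 comes from software picking out individual leukemia cells on a sheet of stroma, and adding the sample can make that sheet detach. In strong cases, holes appear within a day and end as dense clumps of both cell types. MSC counts fall and replicates scatter, probably because clumped cells are hard to separate in the images. Your stroma-only column would stay intact throughout, so it would pass a plate whose estimates you shouldn't trust.

Your design can support the conclusion once you add these steps.

1. Inspect the cocultures themselves before dosing and at readout, including the vehicle wells. This is the change that matters most. Do it for every thaw, since even aliquots from one child can behave differently.

2. Where the layer holds, as it usually will, analyze normally. Where it detaches strongly, set the LC50 aside and repeat the sample.

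3. For the repeat, grow separate dishes of MSC to 70% confluence, rinse with PBS, and incubate in AIM-V for three days. Collect and centrifuge this conditioned medium, and use it directly to suspend freshly thawed blasts.

4. Add 5,000 cells in 2 µL to the 4 µL already on the MSC, making one third conditioned medium. On the same plate, run part of the same aliquot in fresh medium, with replicates and with stroma-only wells given matching additions.

5. Image at 24 and 96 hours. Expect markedly less detachment with conditioned medium, though an occasional sample will still lift strongly. Detachment confined to the fresh-medium cocultures shows that the fix works for that sample.

6. Wherever both layers hold, compare survival and LC50 between media. The LC50 values should agree about as well as independent repeats.

Base your claim on pairs in which both the diagnosis and relapse estimates come from intact layers, and report any remaining pairs as unresolved.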